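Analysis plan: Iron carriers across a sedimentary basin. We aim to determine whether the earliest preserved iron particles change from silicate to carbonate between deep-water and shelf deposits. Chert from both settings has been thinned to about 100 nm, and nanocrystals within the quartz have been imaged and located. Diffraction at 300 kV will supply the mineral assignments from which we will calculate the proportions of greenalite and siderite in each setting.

Assignments will rest on patterns acquired after the beam has amorphized the host, which disorders faster than either mineral. Otherwise, strong quartz reflections and double diffraction could bias our counts toward large, easily indexed grains. Subtracting the quartz lattice would not remove the doubly diffracted spots.

Calibration, texture records and any valence measurements will come first. We will then take an initial pattern and expose the full selected area, beginning at imaging intensity and never fully focusing. Exposure will end when a halo near 4 Å has replaced the quartz spots. We will log flux multiplied by time and repeat the pattern before tilting.

A grain will count as greenalite only when an edge-on view yields both the 7.2 Å basal spacing and the distinguishing superlattice near 23 Å. Siderite will require spacings and angles consistent with its 3.59, 2.79, 2.35 and 1.73 Å planes. Grains with shifted or new reflections, or only the basal spacing, will be reported as unresolved beside each proportion.

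Because this selectivity lacks measured dose limits, we will test expendable grains from both settings. If they fade as fast as quartz, we will use low-dose nanobeam diffraction on foil-spanning grains and acknowledge the size bias.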